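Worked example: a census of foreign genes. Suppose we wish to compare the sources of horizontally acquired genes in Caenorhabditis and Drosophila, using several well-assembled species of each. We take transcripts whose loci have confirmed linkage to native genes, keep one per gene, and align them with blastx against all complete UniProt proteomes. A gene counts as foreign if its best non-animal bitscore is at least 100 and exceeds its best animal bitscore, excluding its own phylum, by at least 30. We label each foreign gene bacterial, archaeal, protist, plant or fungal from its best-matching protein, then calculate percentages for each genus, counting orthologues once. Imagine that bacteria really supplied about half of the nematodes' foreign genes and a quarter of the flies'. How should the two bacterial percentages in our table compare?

Let's follow a bacterial gene from its arrival to our table. It enters a genome, diverges and perhaps duplicates. We admit it only if it is linked to native genes, which leaves contaminating DNA behind. Keeping one transcript per gene and counting orthologues once stops isoforms and shared ancestry from multiplying it, although paralogues still count, so we are measuring genes rather than transfers.

Next it meets our score thresholds. It drops out if it is short, highly diverged or similar to a protein in another animal phylum. Those losses change the percentages only if they favour particular donors, and they change the comparison mainly if that preference differs between genera. Nothing given suggests a difference large enough to cancel a twofold gap.

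Finally we label it by its best non-animal match. Could it land in the wrong column? It could, because the top hit need not be the closest relative, and bacteria are heavily represented in UniProt. But we only need the right broad group, and both genera face the same database. Suppose, for illustration, that we mislabel 10% of bacterial genes and wrongly call 20% of the others bacterial. The nematodes become 45 + 10 = 55%, and the flies become 22.5 + 15 = 37.5%. To erase the gap, our labels would have to be nearly uninformative or biased very differently between genera, and neither is likely.

So we should see a clearly higher bacterial percentage in Caenorhabditis, roughly half against roughly a quarter in Drosophila, with misassignment possibly narrowing the gap somewhat.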